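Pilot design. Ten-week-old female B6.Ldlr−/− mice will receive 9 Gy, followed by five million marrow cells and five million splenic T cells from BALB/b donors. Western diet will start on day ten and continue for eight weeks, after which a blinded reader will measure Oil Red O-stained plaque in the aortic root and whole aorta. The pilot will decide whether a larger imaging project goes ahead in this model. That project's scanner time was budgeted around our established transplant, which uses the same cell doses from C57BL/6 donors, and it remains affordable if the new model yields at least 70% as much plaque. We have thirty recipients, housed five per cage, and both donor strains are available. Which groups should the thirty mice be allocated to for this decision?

The decision rests on how much plaque the new transplant yields relative to the one used for budgeting, so the natural comparator is the established C57BL/6 transplant. Historical values would free all thirty mice for BALB/b grafts, but they would also carry differences in irradiation, diet lot, staining and reader. Any of these could move the ratio across 70%, so the comparator should be concurrent.

BALB/b donors share H-2b with the recipients but differ at minor histocompatibility antigens. Their T cells may cause graft-versus-host disease, which could alter food intake, cholesterol and inflammation, and their marrow supplies leukocytes from a relatively atherosclerosis-resistant background. Marrow-only or pair-fed groups would matter if the aim were to attribute a plaque difference to alloreactivity. Here, however, all those effects belong to the model that would be imaged, and a shortfall costs the same scanner time whatever its cause. Untransplanted mice are equally unnecessary, since both arms receive the same irradiation and receptor-sufficient marrow.

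Extra groups would also cost precision. Assuming a 30% coefficient of variation and independent animals, fifteen per arm gives a 95% interval of roughly 0.8 to 1.25 times the observed ratio, which is already too wide to settle a result near the threshold. Housing the arms separately would weaken this further by tying each donor strain to only three cages. Shared microbiota in mixed cages might narrow the difference somewhat, but that is the smaller risk. Early losses could also make the BALB/b survivors look more productive than the cohort as a whole.

With high confidence, the best allocation is fifteen recipients of BALB/b marrow and T cells and fifteen of C57BL/6 marrow and T cells, transplanted together at the stated doses. Mice should be randomized within cages in alternating splits of three and two, and deaths or humane removals should be reported by arm alongside the plaque ratio and its interval.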